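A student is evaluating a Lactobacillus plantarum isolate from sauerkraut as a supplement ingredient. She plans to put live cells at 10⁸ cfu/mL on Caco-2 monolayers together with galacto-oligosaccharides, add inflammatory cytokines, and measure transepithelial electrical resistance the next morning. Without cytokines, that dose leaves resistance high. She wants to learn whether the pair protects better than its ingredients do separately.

**1. Does high resistance validate her dose?**

No. Overdosed monolayers can appear healthy until challenged, and synergy can vanish above 10⁷ cfu/mL.

**2. What should she do instead?**

She should center on 10⁵ and test tenfold steps from 10³ to 10⁸ with cytokines, with and without sugars, plus sugars alone. The best inoculum is where combined protection most exceeds the summed separate effects. Evidence comes from another strain and challenge, so her optimum may differ.

**3. Should she discard doses that acidify the medium?**

No. Protective cultures can reach pH 5.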